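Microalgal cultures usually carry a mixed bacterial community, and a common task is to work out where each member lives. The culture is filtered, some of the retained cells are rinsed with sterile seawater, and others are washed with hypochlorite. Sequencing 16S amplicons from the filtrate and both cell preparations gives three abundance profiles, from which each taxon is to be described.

When a taxon is enriched in rinsed cells over filtrate but depleted by hypochlorite, give its rinsed and bleached percentages and report it as closely associated, with its location unresolved. Depletion does not establish surface residence, because even an endosymbiont can fall from about a third of reads to under 5%. Bleach may damage DNA inside the host, or the bacterium may have an abundant extracellular stage. The evidence is limited, and true surface bacteria decline too. Settle the location by taxon-specific fluorescence in situ hybridization, using confocal stacks and an antisense control.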